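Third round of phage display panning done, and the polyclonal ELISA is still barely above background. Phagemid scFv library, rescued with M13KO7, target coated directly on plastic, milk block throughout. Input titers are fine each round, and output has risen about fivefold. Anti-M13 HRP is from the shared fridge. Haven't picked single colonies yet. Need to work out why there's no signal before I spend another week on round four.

My best bet is that there's little real enrichment yet, since a fivefold rise can come from background binders. But the shared anti-M13 HRP is unverified and quickest to exclude, so I'll run one control plate before round four.

I'll coat dilutions of M13KO7 directly and detect with both the shared conjugate and a trusted aliquot, using fresh TMB and no azide. If only the shared one fails, I replace it, and if both fail, I suspect substrate or buffers. Alongside, I'll check coated target with a known antibody, ideally conformation sensitive, and test the starting library and each round at about 10^10 to 10^11 phage per well against target and milk alone.

If the target is absent or unfolded, I'll switch to biotinylated target on streptavidin beads, deplete on bare beads and block with BSA, since milk contains biotin.

If both controls work, I'll colony PCR about 20 round three clones, because insertless phagemids can take over while titers look fine. Many empties would mean returning to an earlier round, with 2% glucose during growth and none during phage production. If inserts are intact, display may be low, which Hyperphage rescue should improve.

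I'll also screen 94 single colonies now, as a flat pool can hide rare binders. Any specific hits get sequenced. With none, round four is only worthwhile with a no-target control, and I'd want at least tenfold more output on target.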